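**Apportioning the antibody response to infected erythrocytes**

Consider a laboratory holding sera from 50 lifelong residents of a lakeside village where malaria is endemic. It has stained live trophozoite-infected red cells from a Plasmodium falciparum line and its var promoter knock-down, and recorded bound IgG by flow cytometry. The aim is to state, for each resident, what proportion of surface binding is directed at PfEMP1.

The answer depends chiefly on which cells represent zero PfEMP1. An untreated knock-down probably still displays some, and using it can understate the PfEMP1 share by 10–20 percentage points while doubling the remainder. A matched SBP1 knockout is preferable, but gentle proteolysis provides a substitute.

Divide each stage-matched line into two aliquots. Hold them for 15 minutes at 37 °C, one in PBS alone and one with 10 µg/mL TPCK-treated trypsin. This low concentration generally removes PfEMP1, whereas RIFINs are reported to survive it and succumb at 1 mg/mL. Stop with inhibitor, wash, and stain with 1:10 serum.

Subtract uninfected from infected geometric mean fluorescence. Retain sera whose mock parental value exceeds the naive mean by three standard deviations, and deduct each preparation's naive mean. With P denoting mock parental, K mock knock-down and T digested knock-down, **the PfEMP1 proportion is (P − T)/P**. Quote (P − K)/P as the cautious figure.

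Validation remains sparse. Digestion misses resistant PfEMP1 and may remove other targets, so verify RIFIN and STEVOR survival by Western blot, including a high-dose cleavage control.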